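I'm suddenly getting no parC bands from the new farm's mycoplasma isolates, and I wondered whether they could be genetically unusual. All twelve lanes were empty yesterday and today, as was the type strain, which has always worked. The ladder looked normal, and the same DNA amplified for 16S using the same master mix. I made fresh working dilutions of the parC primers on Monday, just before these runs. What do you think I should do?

Monday's primer dilutions are the likely culprit. The type strain failed too, which points away from unusual isolates, and the 16S result clears the DNA and master mix.

1. Remake both dilutions from fully thawed, mixed stocks in fresh nuclease-free water. Check the labels and arithmetic, typically 10 µL of 100 µM stock plus 90 µL for 10 µM.
2. Test new against Monday's dilutions on the type strain, with a no-template control and any old working aliquot.
3. If the new ones work, discard Monday's and rerun the twelve.
4. If both fail, check that the parC cycling program hasn't changed, then reorder the primers.

Only suspect primer-site variation if the type strain comes back and the farm isolates stay blank.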